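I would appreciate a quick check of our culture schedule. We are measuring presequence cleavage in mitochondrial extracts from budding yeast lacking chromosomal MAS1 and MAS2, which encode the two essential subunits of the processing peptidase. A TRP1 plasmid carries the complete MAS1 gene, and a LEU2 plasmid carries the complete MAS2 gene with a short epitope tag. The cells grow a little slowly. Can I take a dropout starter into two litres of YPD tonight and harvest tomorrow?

That schedule is fine. I would object if your plasmids held overlapping pieces of a single essential gene. In that arrangement, the shared DNA can allow the pieces to recombine into a full-length copy, and faster cells with just one plasmid can spread during a night in rich medium. You would then have to select for both markers right up to harvest.

What you have is two complete genes for separate subunits. Nothing has been split, so there is no original chain for recombination to restore. Each subunit is indispensable and neither substitutes for the other, which means that growing cells must retain both genes even in YPD. The occasional cell that loses one will soon stop dividing.

Inoculate the two litres tonight and shake at 30°C. Work out the starting density from your doubling time in YPD, using starting OD = target OD/2^(hours of growth/doubling time). Grow your untagged comparison strain in the same medium, collect both in logarithmic phase, and assay cleavage with equal amounts of mitochondrial protein.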